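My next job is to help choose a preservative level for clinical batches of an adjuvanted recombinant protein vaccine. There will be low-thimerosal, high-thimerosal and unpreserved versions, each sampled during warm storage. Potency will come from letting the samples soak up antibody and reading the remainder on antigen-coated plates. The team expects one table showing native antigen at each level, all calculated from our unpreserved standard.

The ingredient I'm varying might also shift the readout. Thimerosal gives poliovirus-like particle assays a lower maximum signal and a different slope, unheated. Here, lost signal would be counted as extra antigen, so I should check before ranking anything.

At each thimerosal level, including zero, I'll run dilutions of antigen-free placebo and of unstressed vaccine at full and half antigen content.

If placebo signals agree and the vaccine curves superimpose, the single standard stays.

If only antigen-containing wells change, I'll investigate damage to the protein.

If thimerosal lowers the placebo signal, it is interfering. I'll then try a separate, identically formulated 4 °C reference for each version, hold its plateaus and slope fixed, and compute 100 × reference EC50/sample EC50 from the curve midpoints. Recovery within 80–120% and relative standard deviation up to 20% would let me use it. Otherwise, I'll try removing or equalizing the thimerosal.

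Each reference masks whatever it has already lost, and comparing references reveals that only with interference eliminated. I'll book the check plate first and recommend no level from the single-standard table until it passes.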